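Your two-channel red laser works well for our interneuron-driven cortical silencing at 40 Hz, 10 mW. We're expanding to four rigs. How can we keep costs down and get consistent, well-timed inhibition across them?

I'd give each rig its own fiber-coupled red laser diode and driver, at the wavelength you use now, and keep the working two-channel unit as your reference. A 50 to 100 mW diode leaves room for coupling losses and modulates cleanly at 40 Hz. If you stimulate only one site per mouse, your existing channels may cover two rigs, provided they trigger independently. For bilateral work with matched timing, one diode and a 50:50 splitter per rig saves buying second channels.

Red LEDs are cheaper and work well over a window or through large-core fibers, but often struggle to deliver 10 mW through a 200 µm fiber. Splitting one laser across all four rigs only makes sense if their trials can run in lockstep, since independent modulators eat up the savings. Whichever you choose, test one before ordering the rest.

If your opsin is virally expressed ChrimsonR, check recovery before buying, because 40 Hz can leave cortex inhibited into the next task epoch, even with a ramp. With strong expression, 2 ms pulses at 10 Hz and 2 mW from the patch cable can suffice, which might make LEDs practical. This may not hold in your preparation, so record at 5, 10, 20 and 40 Hz in awake mice and take the lowest rate that gives nearly complete silencing and prompt recovery.

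Generate the waveform with a hardware-timed DAQ output or a microcontroller such as a Teensy, triggered by the task, because software timing adds jitter. Copy your chosen waveform exactly, including whether the power means peak or average, a twofold difference at 50% duty cycle. If you don't already, ramp down over 100 to 200 ms to reduce rebound, which needs a driver with analog input. Record a copy of the command alongside the behavior.

Use identical fibers and one shared power meter, and calibrate each rig at the fiber tip, since equal voltages won't give equal light. Check power before sessions and measure each implant's transmission before surgery. Worn or dirty patch cords are a common source of drift, so keep spares. At setup, use a photodiode to confirm onset within a millisecond and no light between trials, as diodes can glow at idle.

Finally, run the same two or three mice on all four rigs with the same masking light, and compare effects. Then balance experimental groups across rigs, so any remaining difference can't pass for a result.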